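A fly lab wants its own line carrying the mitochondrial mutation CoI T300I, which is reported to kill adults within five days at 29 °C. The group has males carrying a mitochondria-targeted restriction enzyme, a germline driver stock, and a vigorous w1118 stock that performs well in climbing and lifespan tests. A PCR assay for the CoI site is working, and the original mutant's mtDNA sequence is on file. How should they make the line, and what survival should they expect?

**1. Most people would first mutate healthy w1118 and confirm CoI. Why is that likely to disappoint?**

T300I is lethal at 29 °C when another mitochondrial gene, CoIII, encodes leucine at residue 109. Most surveyed stocks, including the w1118 tested, encode proline, which leaves the mutant essentially normal. Leucine is harmless alone, so health checks cannot identify a suitable donor.

**2. How should the donor be chosen and used?**

Sequence the whole mtDNA coding region of the lab's own cultures, including the driver, and compare each with the original mutant. Choose the closest match that is homoplasmic for leucine 109. Use that lineage's females in every cross and introduce transgenes through males. Backcrossing to males cannot repair a wrong choice, because mtDNA comes from the mother.

**3. When can they predict early death?**

They can do so after confirming that recovered lines are homoplasmic for both T300I and leucine 109. They should then pilot survival beside donor controls in the same nuclear background. If mutants outlive five days, they should recheck CoIII first. A proline line is a useful suppressed comparison, but the lethal mutant must be remade from a leucine donor.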